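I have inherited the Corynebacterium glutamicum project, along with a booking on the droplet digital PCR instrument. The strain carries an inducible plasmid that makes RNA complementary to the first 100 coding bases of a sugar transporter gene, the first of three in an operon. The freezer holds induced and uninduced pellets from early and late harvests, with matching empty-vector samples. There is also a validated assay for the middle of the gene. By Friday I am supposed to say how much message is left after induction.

What would that assay actually count? It would count any RNA carrying the middle of the gene, including a piece that survived cleavage where the antisense pairs. I could get a very precise answer of "no change" from a strain that works. Moving the assay wholly into the first 100 bases would count the antisense and its plasmid too.

So my main assay has to cross the edge of the paired region. I will put the forward primer near +20 from the start codon and the reverse near +180. A positive droplet then requires RNA that was continuous through most of that region. The antisense has no site for the reverse primer, so it cannot amplify exponentially.

I also need an assay at about +250 to +370, and one in each later gene, to see how far any loss reaches. For the antisense itself, I will pair a primer in the transcribed vector sequence with one in the insert. One random-primed cDNA from each DNase-treated RNA will serve them all. I will run both harvests, since antisense levels and knockdown can fade.

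For each amplicon separately, I will divide target copies by reference gene copies, then divide the induced ratio by the uninduced ratio. That gives the fraction remaining.

Three controls go on the plate. Plasmid free of chromosomal DNA should give only background with my main pair. Inducer should leave that pair's signal unchanged in empty-vector cells. Equal amounts of induced and uninduced RNA, mixed before reverse transcription, should give their average count; a shortfall would suggest that antisense interferes with the reactions.

Loss at the boundary alone means a local effect. Loss in later genes means they may contribute to any phenotype. If nothing drops although antisense is present, I will measure transport, because translation could still be blocked.

Evidence for this position effect is thin and labs disagree, so I must compare the positions in our own strain.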